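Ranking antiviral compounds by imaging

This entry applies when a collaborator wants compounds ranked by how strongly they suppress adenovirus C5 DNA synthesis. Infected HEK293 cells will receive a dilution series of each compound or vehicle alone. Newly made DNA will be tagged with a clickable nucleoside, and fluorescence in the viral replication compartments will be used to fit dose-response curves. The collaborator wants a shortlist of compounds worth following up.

The host line, HEK293, decides which nucleoside you can use. In these cells, as in HER911, the familiar 5-ethynyl-2′-deoxycytidine (EdC) gives no useful labeling of adenoviral DNA even while that DNA replicates. An EdC protocol that works in A549 cells would make even the vehicle wells look inhibited, leaving no signal range for a curve.

1. Set up infected vehicle wells with and without the nucleoside. These define uninhibited labeling and staining background, which every later calculation needs.

2. Add 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 16 to 20 hours after infection to all but the background wells. VdU does label replicating viral DNA in this line.

3. Fix and permeabilize at the end of the pulse. Prolonged exposure of living VdU-labeled cells to the detection dye stalls replication, which would confound an inhibitor assay.

4. Immunostain viral DNA-binding protein (DBP), because it locates replication compartments independently of the nucleoside. Choose a secondary fluorophore well separated from acridine orange, and avoid GFP reporters, which overlap with it.

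5. Stain for 4 hours at 37°C with fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS. This dye intercalates into DNA and detects VdU. Do not substitute XFD488-6MT or 5-TAMRA-6MT, since both of these conventional tetrazines fail here. Allow twice the time you would for copper click.

6. Inspect the controls first. DBP compartments in the VdU-pulsed vehicle wells must stand clearly above those without VdU, or a dim treated well cannot be interpreted.

7. Image all wells with identical settings, subtract the no-VdU background, and express the signal relative to vehicle. Record the fraction of nuclei with compartments too, since a strong inhibitor may prevent them from forming.

8. Fit the curves to the normalized VdU values, and draw up the shortlist from those fits and the compartment counts.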